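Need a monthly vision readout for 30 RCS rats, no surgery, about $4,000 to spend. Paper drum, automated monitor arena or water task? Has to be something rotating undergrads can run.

I'd use a motorized paper drum with an overhead camera. It should cost under $1,000, and students can record while one blinded person scores the videos.

1. Build it about 60 cm across with a central platform, turning at 12 degrees per second under fixed lighting.

2. Print about eight gratings spanning 0.05 to 0.6 cycles/degree, plus a plain gray control. Normal pigmented rats reach roughly 0.5.

3. Allow five minutes to settle, then work from coarse to fine in both directions, requiring tracking on two of three presentations. Budget 20 minutes per rat, or ten hours monthly.

4. Start around four weeks of age if possible, since degeneration is already beginning, and include nondystrophic controls. Keep reference clips for training each new student.

An automated arena is better if you can borrow one, because it reduces observer differences. Commercial systems far exceed your budget, and a homemade one needs a programmer who will stay. The water task measures perceptual acuity, but weeks of training make it a poor fit for rotating staff.

Check pigmentation before building, because pink-eyed RCS rats may track poorly regardless of degeneration. Pilot a few young rats and matched controls, and if even the controls won't track, use the water task with one consistent trainer.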